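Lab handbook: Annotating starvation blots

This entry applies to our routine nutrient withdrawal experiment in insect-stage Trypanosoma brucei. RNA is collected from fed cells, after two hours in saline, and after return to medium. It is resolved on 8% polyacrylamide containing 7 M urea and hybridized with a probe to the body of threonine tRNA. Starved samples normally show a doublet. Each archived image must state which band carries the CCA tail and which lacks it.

Mark the upper band provisionally as CCA-less, and verify its end before archiving.

1. Disregard ladder sizes for the doublet, since this tRNA runs higher here when three nucleotides shorter.
2. Deacylate the RNA with mild alkali, which removes any shift due to charging.
3. Treat one portion with CCA-adding enzyme and run it beside untreated RNA. Restoring the tail should move the upper band downward to the mature position.
4. Finalize the labels when repair, tail sequencing and the refeeding lane agree.
5. Repeat this for any new tRNA or gel recipe, because the order may differ.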